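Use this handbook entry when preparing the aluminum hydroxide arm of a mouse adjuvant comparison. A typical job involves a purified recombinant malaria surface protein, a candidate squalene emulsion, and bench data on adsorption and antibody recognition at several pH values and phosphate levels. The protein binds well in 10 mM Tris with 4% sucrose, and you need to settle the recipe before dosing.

1. **Calculate ionic strength after adding the gel.** Use I = ½Σcz², where c is ion concentration and z is charge. Dilute Tris supplies only a few millimolar, and sucrose supplies none.
2. **Start with 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, as final concentrations.** This step matters most. Low-salt alum can adsorb well but immunize poorly, flattering the emulsion. PBS is an alternative, although phosphate competes for the surface.
3. **Repeat the binding and epitope assays.** Salt makes some proteins desorb or precipitate. Accept 70–80% adsorption, but investigate very poor binding.
4. **Fix mixing and holding times, and check settling.** Salt promotes aggregation, so handling needs to be consistent.
5. **Choose by antibody response.** Binding cannot rank potency. Hold aluminum constant and try 0.1, 1 and 10 µg of antigen. Because the salt evidence comes from a single antigen, include a low-salt arm if affordable.
6. **Include antigen alone, and bleed after every immunization.** These show whether alum helps and whether boosting changes the adjuvant ranking.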